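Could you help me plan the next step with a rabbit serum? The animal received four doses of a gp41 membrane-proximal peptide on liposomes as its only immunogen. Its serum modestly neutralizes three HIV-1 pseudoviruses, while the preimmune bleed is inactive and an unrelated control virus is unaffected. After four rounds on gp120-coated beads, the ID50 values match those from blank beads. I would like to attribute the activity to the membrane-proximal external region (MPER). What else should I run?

Most people would go straight to peptide competition, and that is the right choice here.

Unchanged titers need more care in broad plasma from an infected person. Antibodies to the N332 glycan supersite can stay behind on gp120 adsorption, so those samples need single and double glycan knockouts in several strains. Laboratories differ on how often this happens, and you should compare adsorption with knockouts if you ever map such plasma. Your rabbit, however, saw only a gp41 peptide. It never encountered the gp120 supersite, so you can proceed as usual.

1. Dilute the serum serially and preincubate it with soluble MPER peptide, scrambled peptide or buffer. Keep the peptide concentration constant across dilutions.

2. Test each series against your three HIV-1 pseudoviruses in replicate. Include peptide without serum, since a peptide can affect entry by itself, and carry along the preimmune bleed and unrelated virus.

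3. Fit the curves and divide the ID50 with scrambled peptide by the ID50 with MPER peptide. Treat a reproducible ratio above two as an effect. Because your titers are modest, make sure the dilution range can reveal a drop that large.

4. Summarize the median loss and the fraction of viruses affected. Neutralization of an HIV-2 MPER chimera would add support, but it cannot replace competition against the HIV-1 strains themselves.

5. If the MPER peptide consistently reduces neutralization and the controls behave, report MPER-directed activity against these three strains. Otherwise, check peptide solubility and nonspecific serum effects, and leave the assignment open.

Your bead result is just what this immunization predicts, and it gives you no reason to order a glycan mutant panel.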